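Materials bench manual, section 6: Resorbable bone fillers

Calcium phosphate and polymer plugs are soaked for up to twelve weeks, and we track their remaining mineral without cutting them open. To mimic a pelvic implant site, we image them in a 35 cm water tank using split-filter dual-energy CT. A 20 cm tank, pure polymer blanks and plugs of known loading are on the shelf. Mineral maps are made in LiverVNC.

1. Deactivate iodine beam-hardening correction before making maps. Its size adjustment is excessive for calcium, and in the large tank it can apparently drive the working ratio to one or below. Plugs may then show the minimum or maximum possible HU.
2. Image the known plugs in both tanks and take the gradient of low-energy versus high-energy HU as each tank's ratio. Do not guess the trend, because more water can reduce a split-filter ratio while increasing a sequential 80/140 kV ratio.
3. Use the large tank's gradient. The small tank's value can misplace results by a couple of hundred HU even without the correction.
4. Match the basis materials to the polymer background and relate enhancement to known loading in that tank, so the calibration fits the specimens.
5. Confirm that subtracted standards resemble pure polymer, since this behaviour is poorly characterised for composites. Lower the ratio if residuals grow with loading, and raise it if they fall.
6. Repeat everything if you move to sequential scanning. There the default gives believable maps that leave roughly a fifth of the mineral unsubtracted and uncounted.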